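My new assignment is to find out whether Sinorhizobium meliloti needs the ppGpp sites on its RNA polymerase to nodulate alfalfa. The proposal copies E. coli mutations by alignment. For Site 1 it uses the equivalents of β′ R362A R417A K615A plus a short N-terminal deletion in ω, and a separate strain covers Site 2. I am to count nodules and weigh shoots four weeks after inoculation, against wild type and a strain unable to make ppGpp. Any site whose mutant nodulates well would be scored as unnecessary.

The scoring rule needs changing, because healthy nodules say little about a site until I know the mutation has disabled it.

The proposed Site 1 template understates the site even in E. coli. It causes fairly mild sensitivity to DNA damage, while β′ K615A I619A D622A Q623A with intact ω, called KIDQ, comes close to complete loss of ppGpp. Elongating KIDQ polymerase no longer appreciably binds the nucleotide. My own suspicion is that the older design leaves enough of the guanine pocket to keep binding. KIDQ is the better starting point, though its equivalent in a rhizobium may behave differently.

1. I will align the β′ subunits, locate the counterparts of those four residues and change them to alanine, leaving ω alone.
2. Before sowing anything, I will purify mutant and wild-type polymerases and check that both assemble and transcribe.
3. I will mix 0.1 µM radiolabeled ppGpp with elongation complexes at 0.1–12.5 µM and spot the mixtures onto nitrocellulose. With the E. coli enzyme, this range fails to saturate wild type and more protein precipitates, so I could overlook weak binding. I will therefore compare ppGpp-induced pausing too, provided the wild-type enzyme shows it.
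4. If binding remains, I will try removing other predicted contacts to the base and measure again.
5. I will hold the Site 2 mutant to the same standard, including DksA in its assays because that protein helps form the site.
6. I will then inoculate plants with wild type, each verified mutant, the double-site mutant and the ppGpp-null strain, keeping uninoculated controls.

A verified mutant that nodulates normally would justify calling its site unnecessary under our growth conditions. An unverified one might send me after other ppGpp targets for no reason. I will order primers for the four-residue version and schedule the plants after the binding work.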